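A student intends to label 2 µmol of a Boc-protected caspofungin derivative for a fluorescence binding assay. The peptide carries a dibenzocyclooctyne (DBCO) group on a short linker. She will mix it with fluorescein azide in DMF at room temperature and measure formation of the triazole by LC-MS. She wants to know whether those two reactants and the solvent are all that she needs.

Question 1. When does a caspofungin click reaction call for an extra ingredient?

Answer. The difficulty arises when a terminal alkyne is coupled using copper. Propargyl caspofungin, even with Boc on its amines, can form no triazole with fluorescein azide in the absence of a ligand, yet the protected compound reacts well with 2,2′-bipyridine. Since findings vary between labs, one includes bipyridine in that reaction and checks it against a very small ligand-free twin.

Question 2. Which detail decides the student's case?

Answer. Her alkyne is DBCO. Ring strain drives its reaction with azides, and no metal takes part. Bipyridine acts as a ligand for copper, so it would have no job in her vial, and a comparison with and without it is unnecessary.

Question 3. What should she do?

Answer. She should dissolve the peptide with a modest excess of azide, say 3 µmol, and stir it away from light. When LC-MS shows that the starting peptide has given way to a product with the two masses combined, she should purify it as usual.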